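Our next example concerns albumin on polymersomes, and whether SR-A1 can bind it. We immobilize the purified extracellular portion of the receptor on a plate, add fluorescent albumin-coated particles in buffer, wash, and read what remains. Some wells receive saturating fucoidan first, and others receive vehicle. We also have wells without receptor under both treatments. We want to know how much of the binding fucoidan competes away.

You may remember that fucoidan can make serum-free RAW 264.7 macrophages take up more bare polymersomes, which can disguise inhibition of coated ones. But look at what is in these wells. We have purified receptor on plastic, with no cells whose uptake could increase. So go ahead with the ordinary calculation. Subtract the matching no-receptor signal, divide the fucoidan reading by the vehicle reading, and take that ratio away from one. Multiply by a hundred, and you have the percentage of receptor binding that was competed away.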